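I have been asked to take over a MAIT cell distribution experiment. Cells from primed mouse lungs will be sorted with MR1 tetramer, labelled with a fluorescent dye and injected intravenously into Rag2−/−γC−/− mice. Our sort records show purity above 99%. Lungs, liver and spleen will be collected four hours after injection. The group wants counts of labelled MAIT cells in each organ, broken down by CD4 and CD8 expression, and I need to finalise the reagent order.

My first question is whether the sort is enough. It falls short when a graft spends weeks expanding in these hosts, because rare conventional T cells can grow to something like a tenth of the total. For that design I would order anti-CD4 and anti-CD8 for a short course in the first week. I would not be put off by MAIT cells sharing those markers, since their eventual frequency and subset mix come through largely intact.

Here, though, the organs come out at four hours. That leaves no time for contaminants to outgrow anything, so the purity I measure at the sorter still describes the cells I have put into the animal. There is no reason to order depleting antibodies.

I will run the transfer as written. I will reanalyse an aliquot for purity, viability and input subsets, then count live, dye-positive, CD3+ tetramer+ cells in each organ using counting beads. An uninjected mouse will set the background. The order needs only the dye, tetramer, beads and our usual staining panel.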